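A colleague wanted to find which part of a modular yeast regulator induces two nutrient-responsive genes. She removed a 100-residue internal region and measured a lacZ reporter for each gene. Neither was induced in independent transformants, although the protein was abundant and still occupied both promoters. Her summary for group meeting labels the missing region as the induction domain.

The label is premature. An untouched segment next door can stop working after such a large excision, even in an abundant protein that binds promoters. She should scan the region and both sides with adjoining deletions of about 15 residues, and test promoter-targeted fragments that omit the region. If only a flank is required and it also works alone, the label belongs there.

Any small deletion that prevents induction then needs length-matched scrambled or unrelated replacements. Restored induction points to a spacer. She should judge each reporter separately, because one may need only length while the other needs sequence.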